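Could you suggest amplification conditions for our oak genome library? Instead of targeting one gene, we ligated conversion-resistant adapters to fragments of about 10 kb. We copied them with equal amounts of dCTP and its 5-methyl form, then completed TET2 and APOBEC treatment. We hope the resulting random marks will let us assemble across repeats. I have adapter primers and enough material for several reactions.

Use 5-methyl-dCTP again in the adapter PCR. Long converted inserts may barely amplify with conventional nucleotides, whereas the analogue can restore amplification without altering their marks.

Begin with 100 µM each of dCTP and 5-methyl-dCTP and 200 µM each of the other dNTPs. Your long-range polymerase must read uracil and incorporate methylated C.

The benefit is unconfirmed for whole-genome libraries, so first amplify one aliquot this way and another with regular dNTPs. Compare them on a gel across 15–30 cycles, then scale up whichever supplies enough 10 kb material soonest.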